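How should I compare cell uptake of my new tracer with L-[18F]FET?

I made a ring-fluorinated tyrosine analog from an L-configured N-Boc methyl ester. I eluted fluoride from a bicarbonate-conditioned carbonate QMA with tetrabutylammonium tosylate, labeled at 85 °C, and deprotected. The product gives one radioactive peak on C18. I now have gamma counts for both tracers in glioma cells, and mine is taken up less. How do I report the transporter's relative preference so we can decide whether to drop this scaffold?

Find out which enantiomers you gave the cells before calculating a preference. C18 does not separate L from D, and your route is likely to give nearly equal amounts. If transport favors L, that alone could make a good scaffold look poor.

Tosylate sounds mild, but it releases basic anions from the cartridge, and these can remove the alpha proton during heating. With your protecting groups, it is scarcely better than hydroxide.

1. Confirm that a racemic standard separates on a teicoplanin column, then analyze your deprotected tracer. Calculate ee = 100 × (S − R)/(S + R) from peak areas, where S is the L form. Measure the precursor with a suitable chiral method too.
2. Put a standard of known ee through your deprotection to check whether that step causes any loss.
3. If labeling caused a large drop, remake the precursor as the N-trityl tert-butyl ester. This is by far the most useful change, since it can give essentially one enantiomer even with hydroxide. An N-Boc tert-butyl ester is a partial fix. The ranking comes from few compounds that also differ in other ways, so confirm it on your scaffold.
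4. Rinse a 46 mg carbonate cartridge with just 2 mL of water. Your bicarbonate treatment raises the eluate's pH, although its direct effect on ee is not established.
5. Load the fluoride, wash with 0.5 mL of anhydrous methanol, and release it with 4 mg of tetrabutylammonium tosylate in 0.5 mL of methanol.
6. Dry at 60 °C for 5 minutes under reduced pressure and argon. Add precursor in 0.5 mL of anhydrous acetonitrile and try 5 minutes at 85 °C.
7. Deprotect, purify, and measure ee again.
8. Repeat the uptake assay with both tracers at matched early times, with and without a transport inhibitor. Report the ratio of inhibitor-sensitive uptake, normalized to added activity and protein, alongside each tracer's ee.

Judge the scaffold on those new counts.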